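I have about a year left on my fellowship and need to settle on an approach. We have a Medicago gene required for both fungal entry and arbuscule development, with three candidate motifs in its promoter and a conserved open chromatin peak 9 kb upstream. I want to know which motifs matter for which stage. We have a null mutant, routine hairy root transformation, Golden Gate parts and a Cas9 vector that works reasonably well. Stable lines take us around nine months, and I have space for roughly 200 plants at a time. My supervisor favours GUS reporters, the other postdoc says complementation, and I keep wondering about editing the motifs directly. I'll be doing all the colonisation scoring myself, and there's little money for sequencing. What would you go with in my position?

I'd go with complementation of the null in hairy roots. It tests directly which motifs each stage needs, and at roughly 10 to 12 weeks per round, you can fit in a pilot and two replicates.

First, establish rescue. Compare empty vector, a 2 to 3 kb promoter driving the gene, and the same construct with the distal peak added, alongside wild type with empty vector. Try the peak both as a fragment of about 1 kb and with a couple of kilobases of native flank on each side. A tightly trimmed enhancer can give some rescue yet make a motif look essential for a stage that a longer fragment supports without it, though the length needed at your locus is unknown. Include a DsRed marker and use about 15 plants each. Build the motif mutants meanwhile, using substitutions that preserve spacing.

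Then test the three single mutants and the triple in the backbone that comes closest to wild type for both entry and arbuscules. With intact, empty vector and wild-type controls, that makes seven groups of 20 to 25 plants, which fits your space and needs only plasmid sequencing.

- Remove nonfluorescent roots before inoculating, keep phosphate around 20 µM, and use one inoculum batch.
- Harvest at about two to three weeks for entry and four to five for arbuscules, adjusting from the pilot.
- Score entry as the fraction of hyphopodia that penetrate, and arbuscule development as the fraction of infection units with mature arbuscules. Total colonisation confounds the two.
- Score blind, with the plant as the replicate. Fixed roots keep, so you can spread out the microscopy.

The main trap is that failed entry hides any later role. For those constructs, try wild-type nurse plants, which can sometimes force entry, and include the null to check that its arbuscule defect remains visible. If one mutation abolishes both stages, retest it with a longer distal fragment before calling the motif essential for both. If single mutants all rescue but the triple fails, test pairs.

Use GUS afterwards on the one or two informative mutants, in wild-type roots where both stages occur. It shows where expression is lost, but not whether that matters.

I'd keep editing as the fallback if nothing rescues, starting with a two-guide deletion of the distal peak. Hairy root edits are often mosaic, and nine months for stable lines leaves almost no time to phenotype.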